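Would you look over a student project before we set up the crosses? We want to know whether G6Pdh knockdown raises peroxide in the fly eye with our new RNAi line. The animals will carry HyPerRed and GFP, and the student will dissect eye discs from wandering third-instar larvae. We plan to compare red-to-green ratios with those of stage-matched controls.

Your design is sound. The worry about HyPerRed going dark comes from anecdotal observations in older adult neurons after weeks of pentose phosphate pathway knockdown. You are using larval eye discs, where the sensor remains measurable and G6Pdh knockdown raises the baseline HyPerRed/GFP ratio.

Have the student image both genotypes in the same sessions at fixed settings, subtract background, and calculate one ratio per larva. Set up the crosses, compare the groups directly, and interpret an increase as higher peroxide.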